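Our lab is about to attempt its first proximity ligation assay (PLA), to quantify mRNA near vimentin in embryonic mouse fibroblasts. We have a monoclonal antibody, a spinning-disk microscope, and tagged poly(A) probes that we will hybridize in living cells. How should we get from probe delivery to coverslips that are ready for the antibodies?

The consequential choice is how to preserve two different molecules for a single measurement. It is tempting to protect whichever seems more fragile, but that can diminish their shared signal while leaving their separate stains intact.

For you, the temptation will be paraformaldehyde, to keep the RNA from washing out. With vimentin it can give too low a contact count, even in cytoskeletal buffer. Hidden epitopes are one possible reason, as yet untested.

Hybridization will be finished, so let the protein decide. Rest the cells in growth medium for 15 minutes, fix in methanol for 10, and permeabilize in acetone for 2. Undiluted solvents at −20 °C and three PBS washes are customary. This gives more PLA signal with no detectable probe loss. As your antibody is untried, run 1% paraformaldehyde alongside, with untagged-probe controls, and compare puncta per probe volume in about 30 cells each, rather than the quality of the staining.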